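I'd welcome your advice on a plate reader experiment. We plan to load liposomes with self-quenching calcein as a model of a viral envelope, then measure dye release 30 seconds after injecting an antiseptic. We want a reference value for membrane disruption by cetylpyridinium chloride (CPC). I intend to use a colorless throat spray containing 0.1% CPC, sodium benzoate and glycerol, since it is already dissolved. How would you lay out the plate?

Give your reference wells pure CPC, prepared at 0.1% and diluted exactly as the spray will be. Beside them put CPC plus benzoate, CPC plus glycerol, and the spray, with each additive at its product level. Match pH, osmolarity, lipid, any added soil and reading time.

The spray alone could set your benchmark too low. In SARS-CoV-2 infectivity assays, benzoate blunts CPC, and a rinse containing it can leave at least a hundred times more virus than CPC by itself. Liposome leakage isn't established to behave likewise, so treat this layout as your starting point and let the benzoate wells check it.

Calculate percent release as 100 × (F − F0)/(Fmax − F0), where F is the sample signal, F0 comes from intact liposomes and Fmax comes from fully lysed ones. Include free calcein with each solution to correct for direct effects on fluorescence. If paired wells both reach complete release, dilute them equally until a difference could show.

Use the pure CPC wells for your reference value.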